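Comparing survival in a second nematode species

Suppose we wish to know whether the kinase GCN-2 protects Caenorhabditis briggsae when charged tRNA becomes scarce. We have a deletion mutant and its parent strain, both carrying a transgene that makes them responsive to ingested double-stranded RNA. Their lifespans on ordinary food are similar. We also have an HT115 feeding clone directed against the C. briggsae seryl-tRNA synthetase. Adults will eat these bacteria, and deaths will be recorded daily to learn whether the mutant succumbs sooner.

The synthetase is essential, so the depth of silencing determines what this comparison can reveal. A protective pathway may compensate for a partial shortage of the enzyme, but probably cannot rescue severe loss. Customary induction with 1 mM IPTG can therefore kill parent and mutant equally fast. The inducer must be titrated to give partial knockdown.

Grow the clone and an empty-vector control overnight in LB containing 50 µg/mL ampicillin and 10 µg/mL tetracycline, then subculture with ampicillin only. Induce portions with 0.1, 0.25 and 1 mM IPTG, holding bacterial density constant and using one induction time between 2 and 4 hours. Begin with the same IPTG concentration in the plates as in the culture, since 1 mM plates could restore strong silencing. Add worms at late L4, because younger larvae may arrest.

The decisive step is choosing the dose from the parent strain's response. Look for a clear but modest fall in mean lifespan, around 15–20%. A fall of around 40% may leave no visible difference between strains. These guides rest on limited evidence from C. elegans, so the pilot must establish the concentrations for this species, and must be repeated for each new clone.

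Next, run both strains on RNAi and on identically induced empty vector, preferably at two doses. Confirm by qRT-PCR that the transcript falls similarly in each. Compare the treated strains by log-rank test, and calculate for each strain:

Fractional loss = 1 − (mean lifespan on RNAi / mean lifespan on empty vector).

A greater loss in the mutant supports a protective role. If the strains die early and together, lower the induction before drawing a conclusion. If neither is affected, raise it.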